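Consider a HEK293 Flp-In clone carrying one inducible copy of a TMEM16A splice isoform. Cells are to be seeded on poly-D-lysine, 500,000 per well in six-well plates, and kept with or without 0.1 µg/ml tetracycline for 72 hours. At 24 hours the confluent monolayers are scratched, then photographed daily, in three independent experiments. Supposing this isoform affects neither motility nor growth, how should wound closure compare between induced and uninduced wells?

The obvious expectation is that the wounds will close at the same rate. Closure depends on migration and proliferation, the isoform affects neither, and both sets of wells contain the same clone on the same coating.

Only the induced wells receive tetracycline, however, so any effect of the drug itself would look like an effect of the isoform. Tetracyclines can inhibit matrix metalloproteinases and mitochondrial translation, which could slow closure. The question is whether there is enough drug to do so. A dose of 0.1 µg/ml is about 0.2 µM. Metalloproteinase inhibition generally needs tens of micromolar or more, and mitochondrial effects become a concern at roughly ten or more times the dose used here. The Tet repressor responds to so little because it binds the drug very tightly. Three days at this concentration is unlikely to change movement or growth enough to register in a scratch assay.

The first expectation holds. Induced and uninduced wounds should narrow together, within experimental scatter, at both 24 and 48 hours after scratching.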